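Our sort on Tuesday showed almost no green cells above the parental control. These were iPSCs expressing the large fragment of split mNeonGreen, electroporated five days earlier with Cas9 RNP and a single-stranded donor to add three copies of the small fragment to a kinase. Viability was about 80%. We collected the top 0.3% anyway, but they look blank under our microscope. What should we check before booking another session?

Check by PCR whether the tag went in. My first suspicion is poor knock-in, followed by a kinase too scarce to see. Either way, your top 0.3% was probably mostly autofluorescent cells.

Amplify across the site from parental, unsorted and sorted cells using primers outside the homology arms, add a tag-specific junction PCR, and sequence the products.

Few indels and no insert point to the guide or delivery, so test two or three guides cutting within about 10 bases of the site. Indels without insertion implicate the donor. Three copies with linkers take nearly all of a 200-base oligo, so use a longer donor with arms of at least 50 to 70 bases, and make sure insertion destroys the guide target.

If the insert is present and in frame, check the large fragment, which iPSCs often silence. Transfect the parental line with an abundant protein carrying the matching mNG2 small fragment. If few transfected cells turn green, reselect or thaw an earlier vial.

If both check out, the signal is probably just low. Expand the sorted cells and image them live by confocal in phenol red-free medium, beside parental cells. You can also pick clones by PCR, or switch to HaloTag with a bright dye.

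Three unmodified mNeonGreen strands may barely outshine one, probably because they stick together. Before reordering the donor, try trimming each repeat's final Asp-Met-Met and adding one or two aspartates, with or without tyrosine at position 12. This can help with mNG3A, but compare the variants with your original as three-copy H2B fusions, using your own large fragment.

For the next sort, bring an LMNB1 knock-in as a positive control, and gate green against a neighboring channel to separate out autofluorescence.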